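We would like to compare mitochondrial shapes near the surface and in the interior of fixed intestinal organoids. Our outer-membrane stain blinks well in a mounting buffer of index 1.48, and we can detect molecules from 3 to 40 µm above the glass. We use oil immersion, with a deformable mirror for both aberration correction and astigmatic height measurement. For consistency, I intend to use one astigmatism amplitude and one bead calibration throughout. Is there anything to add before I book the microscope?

Hold the calibration curve constant by raising the amplitude as you go deeper. With one amplitude, higher-order spherical aberration that survives correction progressively weakens ellipticity. Interior mitochondria could then look flatter for purely optical reasons. Separate calibrations would still leave them measured less precisely.

1. Take the beads' x width minus y width, plotted against z, as your target.
2. Model the point spread function at each depth d using W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. W is path error, ns and ni are the buffer and oil indices, and ρ is normalized pupil radius, restricted to NAρ < ns.
3. Refocus and remove the mirror's corrected modes, keeping everything else.
4. Fit simulated spots over a range of astigmatism amplitudes, and list the best match to the target at each depth. Expect little change at 3 µm.
5. Measure each site's depth, correct its aberrations, and add the listed amplitude.

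Before comparing shapes, confirm that shallow and deep sites both report known stage steps correctly, allowing for focal shift.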